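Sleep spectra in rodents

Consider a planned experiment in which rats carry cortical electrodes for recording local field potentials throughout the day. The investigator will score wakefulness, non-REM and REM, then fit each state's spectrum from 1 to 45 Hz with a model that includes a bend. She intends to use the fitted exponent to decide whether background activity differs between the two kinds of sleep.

A curved spectrum can change while its exponent stays put. In human intracranial recordings, sleep stages can share nearly the same knee-model exponent yet differ in where the bend, or knee, lies. That pattern is not established for rats, but it is a reason to examine both parameters before declaring two states alike.

Fit log10 P(f) = b − log10(k + f^χ) and obtain knee frequency from k^(1/χ). Then fit a straight line by setting k to zero. The two exponents are not interchangeable, because lowering a bend steepens the line even when χ is unchanged.

For each state, calculate BIC = N·ln(MSE) + p·ln(N), with N frequency bins, mean squared error MSE and p fitted parameters. Count three per peak, plus two for the line or three for the curve. The lower score wins, though gaps under 2 mean little.

If the line wins, use its exponent. If the curve wins, look for plateaus below the knee and matching slopes well above it before claiming a shift. Failing that, give both slopes and use the knee descriptively. Compare the states with knee frequency and both exponents side by side.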